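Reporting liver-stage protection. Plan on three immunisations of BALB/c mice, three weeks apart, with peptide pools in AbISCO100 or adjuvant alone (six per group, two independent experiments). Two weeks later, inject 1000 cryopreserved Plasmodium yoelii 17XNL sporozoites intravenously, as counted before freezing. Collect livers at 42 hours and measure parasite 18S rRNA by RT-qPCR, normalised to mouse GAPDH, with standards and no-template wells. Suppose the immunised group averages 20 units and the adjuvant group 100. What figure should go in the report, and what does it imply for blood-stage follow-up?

Let's start with the ratio: 20 over 100 leaves a fifth of the control signal. At 42 hours, P. yoelii liver stages are well grown but have generally not released merozoites, so we are measuring liver burden.

Now, we counted the sporozoites before freezing, and thawing costs a good deal of infectivity. Does that distort the comparison? Both groups get the same preparation, so the loss cancels, provided we alternate groups during injection. It would matter if infection were so sparse that controls were negative or near the assay floor, which our individual values and standards will reveal. Adjuvant effects are already covered by the control group.

So we report an 80% reduction in liver parasite 18S rRNA relative to adjuvant alone, or fivefold, about 0.7 log, with its confidence interval and the dose described as 1000 cryopreserved sporozoites counted before freezing. That is partial protection. One surviving liver schizont releases thousands of merozoites, so we expect most or all immunised mice to develop blood infection if controls do so reliably. With early blood-stage growth of roughly five- to tenfold daily, patency should be delayed by about a day or slightly less. We would test that in a separate cohort, with daily smears from day 3 to day 14.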